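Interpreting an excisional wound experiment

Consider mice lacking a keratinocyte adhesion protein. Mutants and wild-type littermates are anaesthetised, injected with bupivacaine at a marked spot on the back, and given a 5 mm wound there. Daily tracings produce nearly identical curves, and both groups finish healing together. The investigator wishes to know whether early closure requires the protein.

This experiment cannot settle the question. Local bupivacaine can delay early healing for days and abolish a wild-type advantage without shifting the final closure day. Treating everyone equally therefore does not guarantee that its effect cancels.

Repeat the comparison, randomising each genotype to bupivacaine or saline, with veterinarian-agreed pain relief throughout. Compare the fraction of starting area remaining over days 0–5. Masking is indicated if the drug slows wild types and shrinks the genotype difference. Findings differ among laboratories, so make this check in your own model before calling the protein dispensable.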